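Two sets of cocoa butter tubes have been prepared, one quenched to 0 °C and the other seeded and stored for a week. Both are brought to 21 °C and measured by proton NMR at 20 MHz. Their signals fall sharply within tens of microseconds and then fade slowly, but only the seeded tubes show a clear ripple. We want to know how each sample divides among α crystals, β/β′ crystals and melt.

Signal is proportional to proton number, so the decay is a sum, y(t) = Σcᵢfᵢ(t), with every cᵢ ≥ 0 and fᵢ(0) = 1.

In α, partial chain motion leaves a roughly Gaussian line, giving f = exp[−½(t/T)²]. Tighter β/β′ packing gives a broadened rectangular line, whose transform is exp[−½(Bt)²]·sin(At)/(At). Mobile material decays as exp(−t/T).

Real crystals probably span several environments. With only one function per phase, least squares therefore shortens the Gaussian to absorb unmatched β/β′ signal, creating false α that can even appear dominant.

It follows that α needs confining and β/β′ needs more shapes. Take 20 linear T values over 11–13 µs for α. For β/β′, take 40 linear A values over 0.145–0.190 rad/µs plus exponentials over 17–45 µs. Add semisolid exponentials over 0.05–2 ms and liquid ones over 2–1,200 ms, using 100 logarithmic values per exponential family. Fix B, around 0.060–0.067 µs⁻¹, by minimising residuals for tempered butter.

Magnet inhomogeneity obscures slow decays, so follow 100 µs of free induction decay with CPMG echoes. Solve by non-negative least squares. Each fraction is then Σc(class)/Σc(all).

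The windows are empirical and the shapes overlap, so treat the results as semi-quantitative and check both preparations by diffraction.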